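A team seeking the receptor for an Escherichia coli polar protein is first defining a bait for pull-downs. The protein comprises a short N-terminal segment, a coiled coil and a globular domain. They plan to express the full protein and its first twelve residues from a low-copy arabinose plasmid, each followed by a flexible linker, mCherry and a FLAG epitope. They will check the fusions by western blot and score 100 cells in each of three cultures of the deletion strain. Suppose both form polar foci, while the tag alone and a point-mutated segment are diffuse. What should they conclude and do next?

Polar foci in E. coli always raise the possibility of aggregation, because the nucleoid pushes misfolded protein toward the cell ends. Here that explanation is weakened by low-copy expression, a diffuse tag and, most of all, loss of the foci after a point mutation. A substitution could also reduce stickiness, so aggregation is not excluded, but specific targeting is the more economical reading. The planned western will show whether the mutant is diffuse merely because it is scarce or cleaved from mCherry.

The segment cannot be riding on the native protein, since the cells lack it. Whether it works unaided is another matter. What would the controls look like if foci required the peptide and the tag together? They would look exactly as described, so the tag might be doing the missing coiled coil's job of holding copies together. Reasoning only raises that possibility. In experiments on bacterial fusions, mCherry has been found to behave at times like a weak dimer, enough to localize a peptide that is otherwise diffuse, although the evidence is limited.

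Before choosing a bait, the team should fuse the twelve residues to monomeric superfolder GFP, with lysine at position 206, and to a matched dimerizing version with alanine there. They should image these at similar expression beside the free tags and a monomer-tagged full protein.

Foci with the monomeric segment would justify the short bait. Foci only with the dimerizing version would call for a deliberately paired bait. If neither localizes, the mCherry result is tag-dependent, and the full protein is the better bait.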